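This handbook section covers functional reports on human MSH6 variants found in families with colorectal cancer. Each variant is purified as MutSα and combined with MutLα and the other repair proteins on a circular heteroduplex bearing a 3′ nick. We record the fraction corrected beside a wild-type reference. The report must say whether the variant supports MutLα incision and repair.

Never report a variant as proficient from one buffer. An activation defect can be invisible at 100 mM KCl, even when repair requires active MutLα.

1. **Equalize total salt at every stage.** Sum each addition's concentration times its volume and divide by reaction volume, because protein stocks bring salt too.
2. **Limit EXO1 until repair needs MutLα.** An excess bypasses incision.
3. **Preincubate DNA, MutSα, MutLα, PCNA and RFC with ATP and divalent metal.** ATP alone is insufficient.
4. **Test variant and reference at 100 and 140 mM total KCl.** This comparison matters most, since the higher salt can expose the defect. If the reference weakens, use the highest concentration it fully tolerates.
5. **Assay nicking at identical salts, without EXO1, RPA or polymerase.** Unmatched buffers can produce contradictory answers.
6. **Report (variant − background)/(reference − background) at each salt from three or more experiments.** A declining ratio signals salt sensitivity.

The supporting evidence is limited and comes from yeast, so establish the range for human proteins yourself. Confirm passes in cells, which require functions these reactions may not.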